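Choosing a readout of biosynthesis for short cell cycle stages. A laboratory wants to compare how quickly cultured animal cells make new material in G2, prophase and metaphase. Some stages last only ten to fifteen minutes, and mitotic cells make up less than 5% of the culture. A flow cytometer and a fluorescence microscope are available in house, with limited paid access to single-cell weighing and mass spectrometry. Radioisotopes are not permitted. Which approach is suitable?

Use a short O-propargyl-puromycin (OPP) pulse in unsynchronised cells, read by microscopy. It measures protein synthesis in complete medium and avoids arrest drugs, which themselves alter translation.

Label with about 20 µM OPP for five minutes, fix immediately, click on the dye, and stain for DNA and phospho-histone H3. Identify prophase and metaphase by chromosome morphology, and G2 by 4N uncondensed DNA with cytoplasmic cyclin B1. Measure integrated whole-cell signal in 50 to 100 cells per stage across three experiments, with no-OPP and cycloheximide controls. Wash gently, because mitotic cells detach easily.

Flow cytometry is better for large numbers when pooled mitosis is enough. Save paid weighing for confirming net mass gain, and use mass spectrometry only if you need to know which proteins change. Faster mass gain in prophase may reflect solutes entering as cells swell, so recheck it with swelling inhibited (try 10 µM EIPA), confirming that OPP signal is unchanged.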